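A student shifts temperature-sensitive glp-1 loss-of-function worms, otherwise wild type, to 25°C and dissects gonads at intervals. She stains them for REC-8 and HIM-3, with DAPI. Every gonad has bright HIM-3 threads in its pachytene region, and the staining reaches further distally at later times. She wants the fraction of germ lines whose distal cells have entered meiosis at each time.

An antibody reports meiotic entry only if the entering cells contain detectable antigen. A HIM-3 signal therefore requires both entry and available HIM-3, and a blank could mean that either is missing. The two come apart in gld-1 gls-1 mutants, which lack two RNA regulators and enter meiosis without detectable HIM-3. They need phospho-SUN-1 as an independent marker.

Here those regulators are intact, and every gonad displays HIM-3 in its meiotic cells. The marker is available, so the usual scoring follows.

1. Proliferating cells have nucleoplasmic REC-8, so scan from the distal tip for where it falls sharply.
2. Entering cells load HIM-3 onto chromosomes and cluster their chromatin, so confirm HIM-3 and meiotic nuclear shapes from that point onward.
3. Distal entry removes the proliferative zone, so count a gonad as positive when these features reach the tip. REC-8 remaining on chromosomes is expected.

For each time, divide positive gonads by gonads scored and report the markers used. Her existing slides are sufficient.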